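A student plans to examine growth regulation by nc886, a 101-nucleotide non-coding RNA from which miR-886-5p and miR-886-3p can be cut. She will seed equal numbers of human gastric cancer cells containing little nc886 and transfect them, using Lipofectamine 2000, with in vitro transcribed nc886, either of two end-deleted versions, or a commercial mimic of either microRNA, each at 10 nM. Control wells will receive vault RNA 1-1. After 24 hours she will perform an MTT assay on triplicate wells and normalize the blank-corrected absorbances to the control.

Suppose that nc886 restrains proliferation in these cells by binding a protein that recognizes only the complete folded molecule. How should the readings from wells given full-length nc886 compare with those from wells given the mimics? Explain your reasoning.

Living cells reduce MTT to purple formazan, so absorbance roughly tracks viable cell number. Full-length nc886 can fold, bind the protein and slow proliferation, whereas mimics of about 22 nucleotides cannot form the required structure.

Could the mimics look inactive merely because they failed to enter cells or function? Lipofection at 10 nM for 24 hours is ordinarily sufficient, and even perfectly delivered mimics could not engage this protein, so the prediction is unaffected.

Wells given full-length nc886 should therefore read lower than wells given either mimic. Their normalized absorbance should fall below 1, while both mimics, like the end-deleted versions, should stay near the vault RNA control value of 1.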